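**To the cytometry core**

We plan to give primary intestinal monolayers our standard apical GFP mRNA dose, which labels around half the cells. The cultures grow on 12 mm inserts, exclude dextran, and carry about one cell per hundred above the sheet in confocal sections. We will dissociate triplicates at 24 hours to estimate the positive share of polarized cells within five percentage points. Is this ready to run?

**Reply**

You will be collecting everything together and attributing the signal to one component, which can credit it with material that merely came along. RNA from virus particles gets mistaken for the cargo of cell-released vesicles in this way, because both land in one pellet. The equivalent on inserts is unpolarized cells on top of an intact barrier, whose reporter is read as delivery to the sheet.

To distort the answer, however, those cells must be numerous relative to the positives. Yours are one in a hundred, against fifty positives. Even if all of them glowed, 50% overall would mean about 49.5% in the sheet, far inside your tolerance.

Please go ahead as planned. Bring filtered suspensions with a viability dye, and an undosed sample for gating.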